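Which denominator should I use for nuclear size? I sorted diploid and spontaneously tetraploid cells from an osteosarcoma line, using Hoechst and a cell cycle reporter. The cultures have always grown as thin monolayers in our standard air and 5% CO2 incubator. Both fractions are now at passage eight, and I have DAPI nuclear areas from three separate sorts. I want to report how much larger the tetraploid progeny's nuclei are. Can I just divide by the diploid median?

Best answer: Yes, the diploid siblings are the right denominator.

That choice becomes risky when cells have been through severe hypoxia before sorting. Cells collected as diploid can then develop larger nuclei over later passages, so dividing by their median understates the enlargement. Your cultures have been in ordinary oxygen throughout, which means your diploids already provide an unexposed reference at the same passage.

Within each sort, divide the tetraploid median area by the diploid median area. Report the three ratios and their spread, treating each sort as one replicate. To show the distributions, calculate log2(area / diploid median) for every nucleus and plot both fractions with the same bins. Zero then marks a typical diploid nucleus, and one marks twice that area. You can also give the proportion above the diploid 95th percentile.

For scale, twice the nuclear volume at the same shape gives about 1.6 times the projected area. As with any sorted line, confirm DNA content by cytometry before labeling the progeny by ploidy in your figure.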